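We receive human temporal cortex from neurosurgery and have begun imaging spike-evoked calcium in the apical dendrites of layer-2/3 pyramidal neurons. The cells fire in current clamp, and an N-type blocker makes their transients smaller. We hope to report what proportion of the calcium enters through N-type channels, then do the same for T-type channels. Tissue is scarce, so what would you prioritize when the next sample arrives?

Each transient reflects both the available channels and the spike that opens them, and blockers can change both. In mouse layer-5 dendrites, T-type blockers can shrink the spike, while N-type block can widen it by weakening BK potassium current. Either invalidates simple subtraction.

Human evidence is thin and findings differ among labs, so prioritize checking voltage at your calcium site with each drug. If spikes widen early, give 1 μM iberiotoxin first and compute 1 − (combined-treatment signal)/(iberiotoxin signal) for that broader spike. Claim a normal-spike proportion only with selective block and an unchanged local waveform.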